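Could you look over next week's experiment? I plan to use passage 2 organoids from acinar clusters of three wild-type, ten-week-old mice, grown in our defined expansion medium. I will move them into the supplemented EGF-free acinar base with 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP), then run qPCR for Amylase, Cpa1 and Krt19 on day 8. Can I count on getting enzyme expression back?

Add one medium change, because leaving those drugs in until harvest will cost you the strong late induction. Past day 4, dexamethasone reduces Amylase and Cpa1 mRNA, and PPP reduces Amylase.

Save RNA from each mouse's culture on day 0, then treat at your planned doses. On day 4, remove the medium and feed with base containing neither drug. Keep every other supplement, particularly nicotinamide. On day 8, compare Amylase and Cpa1 with their starting levels. Krt19 will decline with or without the change, so don't score success by it.

Can you count on it? For raising these transcripts in cells like yours, in this medium and at these doses, yes, it is an established fix. It won't fully restore the cells, and it doesn't guarantee every preparation, since passage and expansion history also matter. A benefit for secretion has not been established. If one culture stays flat, check its history and your drug stocks.

Your starting material is well suited, so go ahead and take both drugs out on day 4.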